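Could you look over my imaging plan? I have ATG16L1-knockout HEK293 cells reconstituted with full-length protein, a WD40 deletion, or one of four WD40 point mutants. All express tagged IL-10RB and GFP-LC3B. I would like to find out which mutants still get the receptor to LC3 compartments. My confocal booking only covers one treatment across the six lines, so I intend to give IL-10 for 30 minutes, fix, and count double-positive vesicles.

Spend that booking on bafilomycin A1 followed by IL-10. With cytokine alone, all six lines will probably look negative, apparently because the receptor passes through LC3 compartments quickly. The drug makes the overlap visible. It does inhibit WD40-dependent lipidation driven by the V-ATPase, but your readout does not share that sensitivity.

Check that GFP-LC3B levels match, then give every line 75–100 nM bafilomycin in complete medium for one to two hours. Add about 50 ng/ml IL-10, keeping the drug in, and fix 30 minutes later. These timings are starting guesses, so try them on your two controls first if you can.

Calculate the fraction of receptor vesicles carrying LC3 in each cell, and record total vesicles separately, since WD40 loss reduces those too. Shift one channel to estimate chance overlap, and squeeze in a drug-only well if possible.

Score each mutant as (mutant − deletion)/(full-length − deletion). Rank them only if the controls separate clearly, and be cautious about small differences, because sensitivity to subtle mutants is unproven.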